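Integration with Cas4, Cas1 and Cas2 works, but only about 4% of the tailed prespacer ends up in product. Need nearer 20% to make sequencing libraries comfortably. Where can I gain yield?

I'd look first at the ratio of prespacer to target, because excess prespacer caps the fraction that can integrate. Try 20 nM prespacer, 100 to 200 nM target and 0.5 to 1 µM Cas1-Cas2.

Alongside that, run a pre-trimmed prespacer without Cas4, sampling both at 15, 60 and 120 minutes on a urea gel.

- If pre-trimmed DNA does much better, processing is limiting. Check the PAM, titrate Cas4 from 0.5 to 4 times the complex concentration, and preincubate for 30 minutes before adding target. Cas4 may trim only the PAM end, so supply the other end at its mature length. With separately purified type V-A proteins, Cas1 can inhibit Cas4, so also try that preincubation with about 5 µM Cas4 alone, checking that the prespacer survives.
- If both are poor, work on integration. Compare your magnesium condition with 1 to 2 mM MnCl2, keep salt at 50 to 100 mM, and try 5 to 10% PEG 8000 or a supercoiled target.
- If product peaks and then falls, suspect disintegration or nuclease contamination and stop earlier.

Manganese can loosen site specificity, and pre-trimming erases processing information, so avoid whichever would compromise your sequencing question.

Should you stall below 20%, pool five reactions and amplify the junctions. Even 4% of 1 pmol is 40 fmol, ample for a PCR-based library. A biotinylated target lets you wash away free prespacer, which can otherwise prime artefacts.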